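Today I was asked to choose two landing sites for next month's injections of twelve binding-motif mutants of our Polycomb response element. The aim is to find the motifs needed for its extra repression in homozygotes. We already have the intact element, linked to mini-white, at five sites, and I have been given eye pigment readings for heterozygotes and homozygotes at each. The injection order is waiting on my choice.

The obvious move is to pick the sites with the highest heterozygote/homozygote ratios. But mini-white alone doubles at some sites and rises far more at others, so that ranking could bury a good site where silencing merely holds the increase to twofold. Before ordering, I need both zygosities of the empty reporter at all five sites, measured beside test flies of matching age and sex. I'll divide each site's test ratio by its own empty-reporter ratio, then choose two sites scoring well above 1, allowing for uncertainty. Those have strong pairing-sensitive silencing for the mutations to disrupt.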